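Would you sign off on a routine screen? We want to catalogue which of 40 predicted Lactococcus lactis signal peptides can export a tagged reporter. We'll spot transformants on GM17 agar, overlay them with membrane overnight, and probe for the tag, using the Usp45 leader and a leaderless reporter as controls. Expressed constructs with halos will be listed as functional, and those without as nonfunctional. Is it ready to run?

The bench work is ready, but your last rule turns a failure to see something into a final verdict. That is safe only when a method is known to catch nearly every real case. A strong positive control can't establish this, because other true positives may behave differently.

In your catalogue, the cost would be working peptides labelled nonfunctional and never examined again. Colony blots for type III signals in Shigella do miss expressed fusions that are secreted in liquid. The cause is unknown and your pathway is different, so I can't say that yours will, but it is reason enough to check.

Change the label for a missing halo to "pending", and put all of those constructs through a broth test. Harvest during exponential growth, separate cells from medium, and concentrate the medium, with 25-fold as a starting point. Immunoblot both fractions for the tag and for a cytoplasmic protein, which should remain with the cells.

Then ask what proportion of each reporter got out, allowing for the culture volume in each lane. A faint band from a heavily expressed construct doesn't establish export. Move a peptide to the functional list when its proportion stands clearly above that of the leaderless reporter run beside it.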